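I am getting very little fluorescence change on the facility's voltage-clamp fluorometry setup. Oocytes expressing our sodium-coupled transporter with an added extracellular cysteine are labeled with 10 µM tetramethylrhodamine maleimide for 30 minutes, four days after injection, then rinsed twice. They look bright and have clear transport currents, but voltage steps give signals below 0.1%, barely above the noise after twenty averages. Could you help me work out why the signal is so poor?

Most likely, background labeling is swamping your signal. Compare brightness with identically labeled oocytes expressing the transporter without the added cysteine.

1. Similar brightness suggests background. Block with 10 mM glycine maleimide for an hour shortly after injection, wash, and let new transporters surface. Label on ice to limit uptake, rinse five times, and record from the dark animal pole.
2. If blocking leaves both equally dim, the cysteine may be inaccessible. Try labeling with and without sodium or substrate, or after brief DTT treatment and washing.
3. If the mutant is clearly brighter, the dye probably senses little movement. Step from -150 to +50 mV in sodium without substrate, then try the shorter-linked MTS-TAMRA or neighboring positions.

Run a known responsive construct alongside to check the facility's filters, detector and lamp stability.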